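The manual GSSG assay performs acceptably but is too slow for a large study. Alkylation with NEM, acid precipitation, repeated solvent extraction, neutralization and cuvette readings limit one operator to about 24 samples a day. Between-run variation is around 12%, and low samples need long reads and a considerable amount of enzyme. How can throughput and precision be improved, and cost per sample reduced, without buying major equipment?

Move to a 96-well DTNB recycling assay on an existing or borrowed reader.

1. Keep NEM, but batch three five-volume 1-octanol extractions in solvent-resistant tubes, discarding the upper layer. In extract-rich reactions, dichloromethane can halve the reductase rate, and chloroform and ethyl acetate are worse. Octanol barely dissolves in water, sparing the enzyme without evaporation. Check your gain by comparing processed and buffer standards.
2. Use 200 µL reactions, starting with 0.2 mM NADPH, 0.1 to 0.6 mM DTNB and 0.5 U/mL reductase. This cuts reagent use about fivefold against 1 mL cuvettes.
3. Start with a multichannel pipette and read at 405 to 415 nm for 5 to 10 minutes, extending for low samples instead of adding enzyme.
4. Run duplicates, processed standards and frozen pooled QCs on every plate, at constant temperature.

If extraction remains limiting, 2-vinylpyridine eliminates it, but blocks GSH slowly and can overestimate GSSG, especially in blood. Compare about 20 split samples before switching.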